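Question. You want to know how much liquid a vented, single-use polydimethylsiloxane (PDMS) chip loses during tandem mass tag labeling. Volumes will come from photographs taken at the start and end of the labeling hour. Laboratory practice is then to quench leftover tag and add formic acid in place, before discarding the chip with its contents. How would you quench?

Model answer. The usual fear is that an incomplete quench lets tags cross between pooled samples, but nothing here is pooled.

More relevant is that a tube reaction will run in a different material, where it may affect the walls or trap gas. In PDMS, the standard hydroxylamine quench followed by formic acid can cause bubbles and darkening, for reasons still unproven. An hour with Tris avoids this.

To spoil a result, however, those changes must come before the measurement or the recovery of sample. Both photographs precede the quench, and nothing is recovered or reused. The chip may well bubble, but the measured volumes cannot change. Quench with hydroxylamine as usual, acidify, and discard the chip.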